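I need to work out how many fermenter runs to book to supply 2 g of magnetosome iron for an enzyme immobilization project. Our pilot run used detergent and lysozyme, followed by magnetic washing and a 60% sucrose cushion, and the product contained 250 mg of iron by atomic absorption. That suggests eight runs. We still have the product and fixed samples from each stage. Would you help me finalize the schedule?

An iron assay cannot distinguish free magnetosomes from iron inside unopened bacteria, which can travel through both magnetic washes and sucrose. Their crystals are unavailable for immobilization, and some 55–75% of their iron may not be magnetite at all. Your schedule depends on how much of that 250 mg is usable.

First, count cells in the samples taken before and after lysis with a permeant DNA stain. The proportion remaining is u.

Next, divide 250 mg by 1 + k × u / [f × (1 − u)]. Use 0–1 for k, the recovery of cells relative to released particles, and 0.25–0.45 for f, the fraction of cellular iron in magnetite. If lysis was 90% and recovery equal, a run supplies only about 175–200 mg, and you would need ten to twelve runs.

That calculation has not been validated as a correction, so confirm it before booking. Thoroughly sonicate and rewash one aliquot, and compare it with one that is merely rewashed. If sonication removes extra iron and cells disappear under the microscope, adopt mechanical lysis and base the schedule on a new pilot product that is free of cells.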